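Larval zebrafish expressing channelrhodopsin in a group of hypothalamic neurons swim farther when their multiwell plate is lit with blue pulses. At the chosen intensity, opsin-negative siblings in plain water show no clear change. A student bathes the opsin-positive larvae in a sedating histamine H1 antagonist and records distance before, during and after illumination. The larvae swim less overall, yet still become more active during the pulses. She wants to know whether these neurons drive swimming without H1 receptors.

**Question 1. Why does the rise under the antagonist fail to settle the matter?**

It has two possible sources. The neurons may still drive swimming, or drugged larvae may react to the blue light itself. The siblings were tested only in plain water, and a drug can change how an animal responds to light. Such a response would make a blocked effect appear intact. Recording between illuminations cannot separate these possibilities, since both need the light to be on.

**Question 2. What should she run and calculate?**

Above all, she needs opsin-negative siblings in the antagonist. The full design has four conditions: positive and negative larvae, each in vehicle and in drug. All receive the same off, on, off schedule, intensity and prior light exposure.

For each larva, she subtracts baseline distance per minute from illuminated distance per minute to get Δ. She keeps this in millimetres per minute, because percentages exaggerate changes in nearly motionless fish. She first compares Δ between drugged and vehicle-treated negative siblings, as merging them could conceal a light response.

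Within each bath, she then estimates S = mean Δ(positive) − mean Δ(negative) and its confidence interval. The contrast S(drug) − S(vehicle), equivalent to the genotype × drug × phase interaction, tests whether the antagonist weakens the effect. Pilot variability in that contrast should set her sample size. A drugged plate that receives no pulses can check for drift.

**Question 3. What may she conclude?**

An opsin-driven effect persists only if S(drug) is reliably above zero. If both genotypes speed up and the interval is broad, the question stays open. Until the siblings have been drugged, she can say only that swimming increased and that a nonspecific light response remains possible. Evidence for this artefact comes from a single drug and setup in mice, so she must measure its size in fish herself.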